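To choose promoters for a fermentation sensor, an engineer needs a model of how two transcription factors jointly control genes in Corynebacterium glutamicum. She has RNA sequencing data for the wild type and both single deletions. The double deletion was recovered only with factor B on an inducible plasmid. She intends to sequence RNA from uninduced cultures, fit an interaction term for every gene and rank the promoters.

The ranking rests on one contrast in log expression:

interaction = double − single A − single B + wild type.

Any error in the double enters at full size. If leakage supplies enough B, the double resembles single A, and the contrast collapses to wild type minus single B. A promoter that either factor can fully activate then scores zero, although its true interaction is large. Antibiotic responses contaminate the same term.

The model therefore needs a true null, which troublesome construction has not ruled out. Bank the strain, propagate separate cultures without selection or inducer, and plate daily until sensitive colonies appear. Verify the deletions and the absence of gene B by PCR. Sequence the ancestor, intermediate and plasmid-free isolates. Wherever another gene is damaged, check whether expressing it impairs growth and whether its disruption alone shifts the candidate transcripts.

Collect RNA and growth data from all four plasmid-free genotypes together in unsupplemented medium, then fit. Evidence on how often curing works is thin. Should it fail here, measure residual B and model the cells as depleted.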